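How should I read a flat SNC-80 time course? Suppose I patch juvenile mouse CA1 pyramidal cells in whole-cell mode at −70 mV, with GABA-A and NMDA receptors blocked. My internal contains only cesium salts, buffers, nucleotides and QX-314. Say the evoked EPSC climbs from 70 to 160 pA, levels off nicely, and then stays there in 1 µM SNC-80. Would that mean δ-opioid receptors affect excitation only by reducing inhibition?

Repeat the experiment with 100 µM spermine in your internal before interpreting it. The early climb you describe is what these neurons do when intracellular spermine washes out, even at −70 mV. The same loss makes SNC-80 appear inactive, however steady the plateau looks. With spermine supplied, it enhances EPSCs postsynaptically while GABA-A receptors are blocked. Whether it does so by easing polyamine block or by raising receptor conductance or number is unsettled.

Use the full concentration. Although 10 µM can stop the climb, nobody should assume it preserves opioid enhancement. Start collecting sweeps as soon as you break in, and check that minutes 10–15 match the first 30 seconds. Stimulate at about 20% of the maximal response every 6–10 seconds, and avoid pathways that have undergone LTP, which can also mask the effect.

Labs don't all get the same results here, so alternate your old and new internals, keeping the blockers in. If SNC-80 works only with spermine, redo any negative experiments that used the old solution.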